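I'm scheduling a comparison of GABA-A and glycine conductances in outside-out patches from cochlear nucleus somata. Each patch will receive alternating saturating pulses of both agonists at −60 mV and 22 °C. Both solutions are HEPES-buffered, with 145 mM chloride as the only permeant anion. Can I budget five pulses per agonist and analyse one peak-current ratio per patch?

Comparing two things at one setting can penalize whichever it suits less, much as incubation on ice makes an antibody seem inactive against a protein that it merely binds slowly.

For voltage to do that, the receptors must have different reversals. In whole cells their synaptic currents can reverse 10–15 mV apart, and up to about 30 mV below calculated ECl, hiding the GABA component. That effect is unexplained and not seen everywhere, so in whole-cell work you should check both current-voltage curves and compare slopes.

Your excised patches, however, face defined solutions with one permeant anion, equal on both sides. Both currents will reverse near 0 mV, and their driving forces cancel.

Keep your schedule. Average the five peaks for each agonist, take their ratio as the conductance ratio at −60 mV, and count each patch once.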